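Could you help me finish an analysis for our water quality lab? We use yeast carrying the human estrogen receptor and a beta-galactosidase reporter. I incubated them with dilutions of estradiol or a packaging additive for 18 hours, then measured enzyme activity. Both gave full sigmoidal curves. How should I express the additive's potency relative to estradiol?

Simply dividing those EC50s could assign the additive a number that holds only at 18 hours. Your enzyme accumulates, so if either chemical acts more slowly, longer incubation can increasingly favor it. Even perfect sigmoids conceal this.

Your priority is to expose parallel cultures to both full series for, say, 8, 18 and 30 hours. Keep the inoculum and substrate development time constant. Dilute far enough to catch a hundredfold movement, and make sure your earliest curves have a floor and a ceiling.

Work out relative potency as EC50(estradiol)/EC50(additive) for each duration. Repeat on separate days, then ask whether the log of the late ratio divided by the early ratio departs from zero. If it does, add durations to look for a plateau.

Next, compare how soon reporter mRNA rises with each chemical at its own 18-hour EC80. A later rise supports slower onset without explaining it.

I can't predict the size of any drift in yeast. Quote one value across your window if it holds steady, and otherwise tabulate values by exposure time.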